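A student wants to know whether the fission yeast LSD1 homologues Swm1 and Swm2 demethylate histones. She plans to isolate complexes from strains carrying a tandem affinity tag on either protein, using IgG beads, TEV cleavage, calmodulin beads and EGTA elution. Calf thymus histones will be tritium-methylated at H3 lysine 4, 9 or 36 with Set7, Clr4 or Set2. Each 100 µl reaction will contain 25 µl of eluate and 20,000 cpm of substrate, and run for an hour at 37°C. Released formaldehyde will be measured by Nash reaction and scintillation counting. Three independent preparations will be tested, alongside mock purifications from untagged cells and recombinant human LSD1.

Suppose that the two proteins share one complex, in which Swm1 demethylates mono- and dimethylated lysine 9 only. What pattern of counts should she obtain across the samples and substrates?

I'll start by following the tritium. An LSD1-type enzyme oxidises a methyl group on mono- or dimethyllysine and releases it as formaldehyde, which the Nash reaction converts into an extractable product. Counts should therefore rise only where the labelled site and methylation state suit the enzyme. Because the two proteins share a complex, either tag should bring down active Swm1.

I wonder whether Clr4 could make the substrate unusable, since it can produce trimethyllysine. But nearly all the label would have to be in that form to hide the activity, and labelling bulk histones with limited tritiated SAM should leave plenty of mono- and dimethylated lysine 9. That would cap the releasable fraction without changing the pattern.

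Could a contaminating demethylase supply counts? The mock covers anything that sticks to the beads, though it would miss an enzyme bound to the complex itself. Such an enzyme would have to survive two affinity steps in useful amounts. The obvious candidates, JmjC proteins, also need ferrous iron and 2-oxoglutarate, so they should do little in an unsupplemented EGTA eluate, whereas a flavin enzyme needs no metal. I think this is unlikely to matter, although a catalytic Swm1 mutant would make the assignment formal.

I therefore expect both the Swm1-tagged and Swm2-tagged preparations to give counts above mock on the Clr4-labelled lysine 9 substrate, and mock-level counts on the lysine 4 and lysine 36 substrates. Only a fraction of the 20,000 cpm should be released, with the two tags differing according to how much complex each recovers. The mock should stay at background throughout, and human LSD1 should release counts from the Set7-labelled lysine 4 substrate only. The signal with tagged Swm2 would reflect its associated Swm1, so it would not show that Swm2 is itself catalytic.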